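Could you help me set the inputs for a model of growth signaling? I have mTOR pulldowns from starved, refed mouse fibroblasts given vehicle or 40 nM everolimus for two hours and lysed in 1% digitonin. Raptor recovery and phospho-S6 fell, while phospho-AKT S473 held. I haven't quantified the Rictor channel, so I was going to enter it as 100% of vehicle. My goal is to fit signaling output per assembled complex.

Quantify Rictor before fitting, because it has probably fallen too. Two hours of everolimus can lower recovery of both partners while leaving phospho-AKT unchanged. For each partner, divide its signal by precipitated mTOR, then divide the drug ratio by the vehicle ratio, using at least four matched biological replicates.

Keep recovery and phosphorylation as separate observations in the model. Weakened complexes may separate during lysis, so treating recovered Rictor as a count of cellular complexes could create an apparent rise in output per complex that never happened.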